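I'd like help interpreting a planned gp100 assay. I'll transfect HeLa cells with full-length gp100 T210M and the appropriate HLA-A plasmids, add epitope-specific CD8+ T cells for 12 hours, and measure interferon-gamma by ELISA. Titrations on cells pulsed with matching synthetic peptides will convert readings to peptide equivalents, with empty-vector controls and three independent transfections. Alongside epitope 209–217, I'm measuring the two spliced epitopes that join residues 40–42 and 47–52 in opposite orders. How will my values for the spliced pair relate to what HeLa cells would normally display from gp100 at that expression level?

I picture a gp100 molecule being made in a HeLa cell, unfolded and fed into a proteasome. Does the T210M substitution change what happens to residues 40–52? It improves HLA-A2 anchoring of 209–217 and may alter nearby cleavage, so that epitope is no wild-type benchmark. But the splicing region lies about 160 residues away, and its cutting and joining depend mainly on local sequence. The mutation would have to change the turnover of the whole protein substantially, which seems unlikely for this one substitution. The spliced peptides also use different HLA-A molecules from 209–217, so direct competition should be slight.

Next I follow the cell after the T cells arrive. Within a few hours it is bathed in interferon-gamma, which induces TAP, HLA and immunoproteasome subunits and could change spliced peptide supply. Could the assay rewrite what it measures? The cytokine must first accumulate, then new subunits must be made and assembled, and then their products must reach the surface. Existing proteasomes are long-lived, and substantial replacement takes a day or more. Increased transport and loading could contribute late in the 12 hours, but most of the accumulated signal should come from recognition of the display established beforehand.

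Finally, I consider the calibration cells. They receive peptide from outside and gradually lose it if washed, whereas transfectants replenish it, and only some cells take up the plasmids. The titrations account for differing T cell sensitivities, but their units remain equivalent pulsing concentrations, which also depend on each peptide's loading and stability.

I therefore expect your spliced-pair values to be a fair, approximate reflection of what HeLa cells with those HLA molecules would display from wild-type gp100 at that expression level, without a major shift from T210M or interferon feedback. I would report them as functional peptide equivalents, since they do not count complexes per cell.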